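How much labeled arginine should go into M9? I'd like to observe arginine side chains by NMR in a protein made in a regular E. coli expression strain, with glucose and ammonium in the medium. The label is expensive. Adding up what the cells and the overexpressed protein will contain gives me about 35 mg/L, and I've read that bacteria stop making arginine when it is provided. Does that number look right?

Best answer: That quick estimate would leave most of your arginines unlabeled. Feedback inhibition doesn't make a biomass tally sufficient, even with glucose and ammonium available. Plotted against dose, incorporation forms an S: it is low to about 40 mg/L and clears 85% at 80–120 mg/L. Use at least 80 mg/L of free arginine, or 96 mg/L of the hydrochloride, and save money by shrinking the culture. People's results are mixed, so try a few small cultures between 40 and 160 mg/L and see where your own labeling levels off.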